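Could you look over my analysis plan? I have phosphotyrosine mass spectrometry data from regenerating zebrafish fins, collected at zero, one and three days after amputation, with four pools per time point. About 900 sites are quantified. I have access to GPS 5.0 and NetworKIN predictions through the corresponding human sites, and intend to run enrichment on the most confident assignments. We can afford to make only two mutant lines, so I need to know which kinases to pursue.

First, test whether your candidate kinases have distinguishable targets at each stringency. Take unfiltered scores for known phosphotyrosines on one reference proteome, and apply each tool's low, medium and high cutoffs separately. Calculate J = intersection/union for all pairs of substrate sets, and tally kinases with any J of roughly 0.5 or above.

Keeping only confident assignments could cost you a mutant line. With human GPS 5.0 tyrosine models, a 4% false-positive rate produces more overlap than 15%, joining kinases from distant families. NetworKIN generally separates better when tightened, but loses many phosphotyrosines. These patterns may not transfer to fish, so repeat the calculation on your mapped sites.

Next, draw the overlapping pairs and label their families. Check whether heavily catalogued sites collect more kinases at high stringency, since top scores may favour familiar sites, although that cause is unproven.

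Begin with low stringency for GPS and high for NetworKIN, then settle on whatever minimises overlap while retaining enough fin sites. Don't demand agreement between tools, as they agree poorly. If a hit overlaps strongly with others, treat the whole group as your candidate.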